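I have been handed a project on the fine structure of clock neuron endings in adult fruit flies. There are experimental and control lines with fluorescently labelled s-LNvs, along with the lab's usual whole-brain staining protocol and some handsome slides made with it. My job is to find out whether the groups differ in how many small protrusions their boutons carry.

Handsome slides cannot reassure me. Living s-LNv boutons have many thin filopodia that vanish on fixation while the arbor still looks intact, so staining could erase the difference I am seeking.

I will dissect brains singly in saline and image their native fluorescence unfixed, aiming to finish in roughly 15 minutes. Repeated pilot stacks will test that limit. I will alternate groups within one circadian window and count blind, treating each brain as one replicate. Temperature and membrane reporters may affect remodelling themselves, so I must match temperature, reporter and copy number.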